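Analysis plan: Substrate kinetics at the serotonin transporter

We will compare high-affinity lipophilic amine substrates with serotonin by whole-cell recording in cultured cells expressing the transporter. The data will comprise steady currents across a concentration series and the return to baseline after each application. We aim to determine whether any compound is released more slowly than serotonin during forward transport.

These decays arise as transport stops, but rebinding can prolong them and imitate slow release. We will therefore fit single exponentials after switching from low, nearly saturating substrate into saturating blocker within 100 ms, using high internal potassium and treating serotonin identically. Because laboratories' findings differ, we will compare buffer with blocker and pH 7.4 with 5.5. Acid will be adopted only if it corrects small currents or bell-shaped curves and preserves serotonin's response. At either pH, any tail that blocker removes will be attributed to rebinding and excluded from off-rate estimates.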